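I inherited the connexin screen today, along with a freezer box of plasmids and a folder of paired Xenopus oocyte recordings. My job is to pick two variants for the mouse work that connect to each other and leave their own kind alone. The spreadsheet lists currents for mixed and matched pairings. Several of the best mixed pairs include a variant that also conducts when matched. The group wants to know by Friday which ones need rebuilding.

A connexin can self-couple in oocytes without detectably doing so in mammalian cells, so this spreadsheet cannot tell me what to rebuild. The precedent is a single variant, which means I must check each candidate. I'll measure fluorescent label exchange between HEK293FT populations, confirm membrane localization, and dual-patch cells lacking Cx43 and Cx45. I'll keep partners that couple while both self-pairings match negative controls, provided the uncertainty excludes a leak that matters. I'll rebuild only where unwanted coupling persists in mammalian cells.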